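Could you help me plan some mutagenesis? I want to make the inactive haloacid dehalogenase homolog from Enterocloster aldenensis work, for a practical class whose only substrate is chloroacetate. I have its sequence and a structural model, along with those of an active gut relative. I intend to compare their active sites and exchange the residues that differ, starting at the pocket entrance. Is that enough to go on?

Yes. Active-site comparison falls short when the aim is fluoroacetate defluorination. In at least one gut homolog pair, a matched active site gives only dechlorination, and weak fluoride release appears when the C-terminal tail is exchanged too. Your class uses only chloroacetate, so dechlorination is all you need, and one substitution at the pocket entrance confers it on this homolog.

Align the two sequences, superimpose the models, and list the differences in and around the pocket. Make the entrance substitutions individually, changing each residue to its counterpart in the active relative. Verify the constructs by sequencing and check that they give soluble protein.

Measure chloride release from 30 mM chloroacetate in a low-chloride buffer. Run the active relative as the positive control and the unmodified homolog as the negative control, with an enzyme-free blank for background chloride. Use comparable amounts of protein throughout.

Go ahead with your active-site design, and give the class the single mutant with the clearest reproducible signal.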